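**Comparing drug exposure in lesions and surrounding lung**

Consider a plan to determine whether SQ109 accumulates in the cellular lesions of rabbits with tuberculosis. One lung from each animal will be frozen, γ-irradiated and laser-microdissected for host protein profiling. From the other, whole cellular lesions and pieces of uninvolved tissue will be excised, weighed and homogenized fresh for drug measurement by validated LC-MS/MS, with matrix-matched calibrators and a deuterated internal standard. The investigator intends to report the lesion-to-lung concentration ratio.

SQ109 ratios need special treatment when the drug is measured in material microdissected from irradiated frozen sections of such lungs. Cellular rims then yield about a tenth of the concentration in whole-lesion homogenates, and uninvolved tissue about 40 percent of its homogenate level. Because those fractions differ, each tissue must be scaled to its own homogenates before the two are compared.

In the present plan, microdissection serves only the protein work. Every drug concentration comes from an unirradiated homogenate, which is the very reference that such scaling would use. There is consequently no section-based drug reading to correct, and applying those factors would inflate the ratio about fourfold.

The ordinary calculation is appropriate. Read each analyte-to-standard response against the matching calibration curve, account for dilution during homogenization, and express the result per gram of tissue. Divide the lesion concentration by the uninvolved lung concentration within each rabbit, then summarize across rabbits with a confidence interval. Report that ratio for whole cellular lesions as planned, with no further adjustment.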